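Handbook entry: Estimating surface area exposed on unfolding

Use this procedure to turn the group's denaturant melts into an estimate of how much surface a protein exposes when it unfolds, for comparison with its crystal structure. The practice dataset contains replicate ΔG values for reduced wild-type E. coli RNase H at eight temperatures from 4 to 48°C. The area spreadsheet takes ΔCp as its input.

1. Set aside melts below 15°C. This protein's apparent ΔG plateaus there, which shrinks fitted ΔCp and therefore the area.
2. Fit the remainder to ΔG(T) = ΔHs + ΔCp[T − Ts − T ln(T/Ts)], using kelvin, because curvature supplies ΔCp. Ts is the most stable temperature and ΔHs its enthalpy.
3. Raise the cutoff and confirm that ΔCp holds steady before converting it, since the area inherits any bias. Record exclusions.
4. For other proteins, retain cold points that match the warmer extrapolation, because this boundary is not universal.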